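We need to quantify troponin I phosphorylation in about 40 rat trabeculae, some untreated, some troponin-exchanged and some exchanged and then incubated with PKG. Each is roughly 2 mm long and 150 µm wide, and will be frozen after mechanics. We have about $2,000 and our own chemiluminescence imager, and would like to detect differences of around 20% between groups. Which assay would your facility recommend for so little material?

I would use Phos-tag SDS-PAGE followed by a western for total cardiac troponin I. It separates unphosphorylated, singly and doubly phosphorylated forms, giving a ratio within each lane that does not depend on equal loading. Each trabecula is about 35 µg wet, so expect a few micrograms of protein, enough for several lanes.

- Remove the clips and solubilize each directly in about 20 µL of SDS sample buffer. Rinse off EGTA briefly before freezing and avoid EDTA, since chelators distort the bands.
- Start with 10 to 12% acrylamide, 50 µM Phos-tag and 100 µM MnCl2. Wash gels in 10 mM EDTA, then plain transfer buffer, before transferring to PVDF.
- Use spare trabeculae to find the linear range, starting around 0.1 to 0.5 µg per lane, with an antibody unaffected by phosphorylation.
- Run duplicates, mix groups across gels, and include untreated and PKA-treated recombinant troponin on each.

Phos-tag reagent, antibodies and consumables should come to roughly $1,200 to $1,600. With 13 per group, you have about 80% power for a 20% difference if the coefficient of variation is 17% or less. Trabeculae from one rat are not independent, so spread each heart across all three groups.

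Phos-tag does not identify sites. If you specifically need Ser23/24, the main PKG target, or cannot resolve the bands, use a conventional phospho-Ser23/24 western normalized to total troponin I, accepting more scatter. Targeted mass spectrometry is better for other sites but would probably exceed your budget.

Check in the pilot whether your recombinant troponin I migrates like the rat protein, because a tag or species difference can masquerade as a phosphorylated band.

Blot a few exchanged trabeculae before committing all 40. Fresh ones can remain substantially phosphorylated after overnight exchange with ATP, probably because retained kinases act on the incoming protein, and this could mask PKG's effect. If yours do, treat both exchanged groups with lambda phosphatase after exchange and wash it out just before mechanics and PKG. It also dephosphorylates other proteins, so expect baseline mechanics to change.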